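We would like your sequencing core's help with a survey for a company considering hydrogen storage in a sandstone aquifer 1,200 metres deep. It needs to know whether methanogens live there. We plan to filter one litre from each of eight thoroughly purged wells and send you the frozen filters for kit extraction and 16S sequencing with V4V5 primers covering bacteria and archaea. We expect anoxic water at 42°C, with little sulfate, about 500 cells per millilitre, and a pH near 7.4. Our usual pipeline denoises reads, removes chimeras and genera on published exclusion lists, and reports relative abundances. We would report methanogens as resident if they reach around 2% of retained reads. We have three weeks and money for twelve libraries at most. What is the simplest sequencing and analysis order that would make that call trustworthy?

The limiting quantity is biomass. Each filter should hold 500 × 1,000 = 500,000 cells, and at roughly 2 femtograms each, that is 500,000 × 2 fg = 1 ng of DNA before extraction losses. Background DNA could therefore supply a substantial share of your reads.

Your temperature, pH and low sulfate suit methanogens, and thorough purging reduces the contribution from wellbore growth. The primers cover archaea, although poor lysis could still hide them.

The least secure assumption is that whatever survives an exclusion list came from the aquifer. A list cannot describe our reagent lots, your filtration equipment or carryover from other samples, any of which might contribute methanogen DNA. It can also remove true residents and inflate the remainder. If 90% of reads were discarded, a 0.2% trace would become 0.2 / 0.1 = 2%. Agreement among wells would not protect you, because they would share the contamination.

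I would order eight well libraries and four controls. Two should be field blanks, each a litre of DNA-free water passed through your equipment and filters. The third should be an extraction blank, and the fourth a whole-cell mock community of about 500,000 cells containing a distinguishable methanogen at around 2%. Process all twelve together with the same reagent lots and cycle number, and sequence the blanks even if they show no product.

Request unfiltered sequence variant counts and library yields before pooling. Replace the exclusion list and 2% cutoff with a comparison against the controls, calling methanogens present when their variants are well supported in at least two wells, differ from the mock strain, and are absent or at trace levels in the blanks.

I think detection is more likely than not, and would be fairly confident in a positive meeting that rule. Tell the company that DNA does not establish activity, and that nondetection cannot exclude a rare population that grows once hydrogen arrives.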